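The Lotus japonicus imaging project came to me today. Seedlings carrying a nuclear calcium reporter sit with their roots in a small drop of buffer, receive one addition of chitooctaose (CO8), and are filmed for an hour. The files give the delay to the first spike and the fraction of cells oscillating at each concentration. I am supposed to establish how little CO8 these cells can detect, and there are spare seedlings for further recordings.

A silent cell might simply have lost its stimulus. Roots release chitinases, and pieces shorter than four residues trigger no oscillations. With Medicago, ten minutes is enough to lose about half the CO8. I do not know the rate for Lotus in our drops, so I will take timed samples for MALDI-TOF, with and without inhibitor.

Unless loss proves negligible, I need protection while filming, since washed roots can keep releasing enzyme. I will soak seedlings in 1 mM acetazolamide for 30 minutes, then apply CO8 in solution that also contains 1 mM acetazolamide. I will cover 0.1 nM to 10 µM alongside a solvent series, matching pH and aiming for 0.1% DMSO with the drug fully dissolved.

Protected Medicago roots spike sooner, respond to lower doses and produce more reactive oxygen. For Lotus, I must confirm that the drug alone causes no spiking and leaves a flg22 response unchanged, because it also inhibits carbonic anhydrases. I will report both curves, calling even the protected threshold apparent, as some cleavage persists.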